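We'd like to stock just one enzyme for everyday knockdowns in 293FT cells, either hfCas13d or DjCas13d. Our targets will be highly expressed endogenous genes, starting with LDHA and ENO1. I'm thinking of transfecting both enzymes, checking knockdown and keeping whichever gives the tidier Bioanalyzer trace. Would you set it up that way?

I would go straight to RNA-seq. On transcripts this plentiful, DjCas13d causes widespread dysregulation while rRNA looks intact, though for endogenous targets that appearance hasn't been quantified. Your traces would likely hide hfCas13d's advantage. Loss of untargeted mCherry ranks the two with overexpressed targets, but it hasn't been validated for native genes like yours.

Sequence each enzyme with targeting and non-targeting guides in triplicate, aiming for about 25 million reads per sample. Stock the one that gives adequate knockdown while changing fewer genes relative to its own control.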